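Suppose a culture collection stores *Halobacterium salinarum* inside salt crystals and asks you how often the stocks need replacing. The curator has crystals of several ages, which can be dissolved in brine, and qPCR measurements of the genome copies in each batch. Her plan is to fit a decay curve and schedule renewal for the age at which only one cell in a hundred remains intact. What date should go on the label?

That date depends on being able to measure well below one percent. Total DNA won't do, since it outlasts the cells. Even propidium monoazide (PMA), which masks DNA in leaky cells, leaves a few percent of the dead signal when used in brine. Her curve would flatten above the threshold, and dead stocks would never fall due.

Lower that floor before fitting anything. *Halobacterium* stays whole in 2 M NaCl with 25 mM KCl if you include 15% sucrose. Ten minutes of 5 mM EDTA in that buffer breaks up its S-layer, yet living cells remain fully detectable. Split the sample, give half 50 µM PMA, incubate in darkness, illuminate, and amplify roughly 580 bp.

Notice why she needs the whole combination. It buys upwards of ten cycles, a floor below 0.1%. Dropping EDTA leaves about six, or nearly 2%, and a short amplicon leaves about three, or 12%.

Then fit 2^−(ΔCt − live ΔCt) against age, where ΔCt is the dye-induced delay. Confirm the date by plating, because the evidence covers one strain, aged cells may be delicate, and intact cells may not grow.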